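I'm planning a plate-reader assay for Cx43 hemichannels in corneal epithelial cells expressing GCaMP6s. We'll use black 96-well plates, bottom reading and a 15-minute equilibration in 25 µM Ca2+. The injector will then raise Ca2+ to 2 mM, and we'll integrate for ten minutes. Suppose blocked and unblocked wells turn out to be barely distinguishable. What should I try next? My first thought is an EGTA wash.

That would intensify a treatment which acts on both the channel and the cell reporting its activity. When much of a signal comes from the cell's reaction, pushing the trigger harder can be counterproductive, because the same treatment may weaken the reaction.

Cx26-expressing keratinocytes show this. Their integrated signal depends mainly on a delayed wave, possibly store release, which follows the initial spike. It is present after 60 µM Ca2+ but can disappear after 20 µM. Corneal cells may or may not share this behaviour. If they do, 25 µM could already be too low, and EGTA could leave you abandoning a workable assay.

Try raising the starting Ca2+ first. Compare 25, 60 and 100 µM in fresh wells, each with and without a hemichannel blocker, keeping the final concentration at 2 mM. Read about once a second and inspect the curves before integrating. If deprivation is the problem, a broad second peak should emerge at the higher concentrations. Keep the condition that retains it and gives the clearest blocker effect.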